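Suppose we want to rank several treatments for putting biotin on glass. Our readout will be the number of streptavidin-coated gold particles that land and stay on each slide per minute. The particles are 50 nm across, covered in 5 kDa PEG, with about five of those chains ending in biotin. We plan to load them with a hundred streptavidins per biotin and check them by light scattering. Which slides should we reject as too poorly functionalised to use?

Before you judge any slide, change the particles' background PEG to 3 kDa, leaving the biotin on its 5 kDa tether. Mix the two thiols at 1575:1, background to biotin, coat the gold, and drip the washed particles into stirred streptavidin at 170 nM. Then wash off the free protein.

Why bother? A landing rate depends on the probe as well as the glass. With both chains at 5 kDa, our hundredfold excess leaves particles that attach at less than a tenth of the rate we could have had. The neighbouring chains probably screen the biotin from the protein. You would see few landings even on good glass, and might discard a perfectly useful treatment. Light scattering would give you no warning, because sluggish and active batches have the same size distribution.

If you are obliged to keep equal lengths, use 1.7 μM streptavidin, which recovers most of the activity. Either way, confirm capture on a trusted biotin surface, subtracting the counts on a blocked one. Then rank all your slides with that one batch.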